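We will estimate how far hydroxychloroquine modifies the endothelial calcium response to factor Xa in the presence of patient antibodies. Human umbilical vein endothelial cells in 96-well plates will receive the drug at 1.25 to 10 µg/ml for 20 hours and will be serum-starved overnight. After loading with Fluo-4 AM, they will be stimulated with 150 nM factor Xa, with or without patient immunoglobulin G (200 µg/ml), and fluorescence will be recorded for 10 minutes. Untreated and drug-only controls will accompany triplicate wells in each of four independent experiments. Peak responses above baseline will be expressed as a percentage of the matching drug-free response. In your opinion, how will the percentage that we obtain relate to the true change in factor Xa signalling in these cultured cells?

Fluo-4 fluorescence above baseline depends on the rise in cytosolic calcium, the amount of dye loaded and the number of cells in the light path. If hydroxychloroquine had no effect on signalling, the result would be about 100% unless the drug changed one of the other two quantities or interfered optically.

Cell loss is the most obvious way to obtain false inhibition. A spurious 30% reduction would require roughly 30% fewer loaded, responsive cells. The doses correspond to roughly 3 to 30 µM, at which a day's exposure should alter lysosomes but generally leave endothelial monolayers viable. Serum starvation could add some stress at the highest dose, but extensive death across the range is unlikely. Substantial cell loss or poor loading would also tend to lower resting fluorescence, which is already recorded in the drug-only and untreated wells.

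Optical interference is less plausible still. Hydroxychloroquine absorbs in the ultraviolet, well away from Fluo-4 excitation near 490 nm, and any steady background is removed by baseline subtraction. It also accumulates mainly in acidic compartments, whereas the useful dye signal is cytosolic. Dye saturation could compress differences between very large peaks, but moderate receptor-driven responses should remain within the useful range.

The percentage should therefore be a reasonable estimate of the true change in the peak calcium response to factor Xa, with no large systematic bias expected. A value of 60% would mean roughly 40% inhibition, provided that wells with immunoglobulin G are compared with drug-free wells containing the same immunoglobulin G. A fall confined to 10 µg/ml and accompanied by a lower baseline would merit a viability check. The figure describes the calcium response and does not by itself show that the drug acts selectively on factor Xa signalling.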